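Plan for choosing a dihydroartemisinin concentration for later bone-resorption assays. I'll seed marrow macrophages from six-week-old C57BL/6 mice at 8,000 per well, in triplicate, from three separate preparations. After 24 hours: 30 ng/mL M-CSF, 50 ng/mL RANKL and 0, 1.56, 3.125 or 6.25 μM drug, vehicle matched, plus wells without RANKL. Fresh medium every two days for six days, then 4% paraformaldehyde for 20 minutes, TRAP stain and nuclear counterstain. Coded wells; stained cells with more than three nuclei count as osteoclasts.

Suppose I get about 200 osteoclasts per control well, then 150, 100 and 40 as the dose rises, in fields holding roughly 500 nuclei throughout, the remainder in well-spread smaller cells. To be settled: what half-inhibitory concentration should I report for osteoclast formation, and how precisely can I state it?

My counts run at 100, 75, 50 and 20 percent of control, so the midpoint is bracketed. Could I just be killing precursors? Explaining an 80 percent drop that way would require substantial cell loss, yet nuclei stay near 500 per field and the smaller cells remain well spread. Since fusion conserves nuclei, killing looks unlikely.

Do the numbers fit? Two hundred osteoclasts with roughly five to ten nuclei each need 1,000 to 2,000 nuclei, so my fields must be samples of the well. That is well within the 8,000 cells seeded, so precursors aren't running out.

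Dihydroartemisinin probably decays over hours in medium, against 48 hours between changes. Average exposure could be severalfold below nominal, but that won't affect my choice if the resorption assays use the same medium and schedule.

I'd report a nominal half-inhibitory concentration of about 3 μM for osteoclast formation over six days, with dosing every two days. Near the midpoint, a ten-point error in percent inhibition shifts the estimate by about 25 percent, so roughly 2.5 to 4 μM is plausible, and 3.125 would be false precision. For a formal interval, I'd fit each preparation separately and use the three log estimates.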